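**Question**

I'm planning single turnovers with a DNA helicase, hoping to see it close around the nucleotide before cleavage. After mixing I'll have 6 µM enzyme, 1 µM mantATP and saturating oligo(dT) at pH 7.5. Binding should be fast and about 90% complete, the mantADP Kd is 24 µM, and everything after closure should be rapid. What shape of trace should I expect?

**Best answer**

You have one detector adding up several species, and whenever parts of a sum move oppositely, the sum understates them. Plant engineers meet this when extra thiamin genes leave total transcript levels normal, probably because the native copies are turned down. An active transgene then looks silent.

Your gain is any brightening on closure, and your loss is mantADP dimming as it leaves. Both will proceed at the rate of closure. The slow amplitude is roughly the product's bound fraction times its enhancement, minus the same quantity for the initial complex. You retain only 6/(6 + 24), or 20%. Even if bound product has 1.5 times the initial enhancement, that gives 0.3 − 0.9 = −0.6. So expect a fast rise and probably a slow fall, easily dismissed as release alone. With that enhancement, 60% retention would flatten the phase altogether.

Screen other diphosphates against your enzyme-DNA complex, looking for a Kd well below your highest practical enzyme concentration. Deac-aminoADP is worth measuring. Make sure that the corresponding triphosphate is hydrolyzed and binds several times faster than closure. Since rate-limiting closure and cleavage will show the same rate, finish with ATPγS bearing that label. If hydrolysis is negligible and the slow phase remains, closure probably comes first.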